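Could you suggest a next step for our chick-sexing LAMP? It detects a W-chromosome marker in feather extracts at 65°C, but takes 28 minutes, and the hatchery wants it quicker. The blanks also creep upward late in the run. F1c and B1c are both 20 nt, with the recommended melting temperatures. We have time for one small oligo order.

Spend it on four FIP/BIP pairs with F1c and B1c both cut back from their 5′ ends, to about 17, 15-16, 14 and 12 nt (stem Tm roughly 57, 52, 47 and 40°C). Change nothing else. Recommended lengths can miss faster, cleaner assays, probably because these self-folding stems hold better than calculated. The optimum varies by set, so run all four for 90 minutes with replicate positives and blanks, then take the quickest among those with the cleanest blanks. Evidence is limited, so verify with about 20 negatives and target dilutions in feather extract.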